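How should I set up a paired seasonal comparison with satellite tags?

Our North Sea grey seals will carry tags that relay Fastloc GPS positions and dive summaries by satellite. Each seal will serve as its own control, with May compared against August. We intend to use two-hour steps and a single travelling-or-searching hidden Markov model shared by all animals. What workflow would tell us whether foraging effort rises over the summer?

Build the workflow around fitting two models, because the search budget depends on how many states you offer. Your planned model leaves no place for intermediate movement and files some slow, meandering track under travel. In grey seals, an extra search state adds about a tenth to labelled search, ranging from next to nothing to about a quarter for individuals. Pairing doesn't guarantee that this drops out, since a seal need not move the same way in both months.

1. Interpolate the positions onto your two-hour grid.
2. Fix an interval as non-diving if diving takes up less than 44.4% of it. Fix it as unknown if it falls in a location gap longer than six hours or its dive summary is missing.
3. In momentuHMM, fit pooled models with two and with three movement states, in addition to the fixed ones. Use gamma step lengths and wrapped Cauchy turning angles with a mean of zero.
4. Run 25 random starts for each, retain the best, and decode with the Viterbi algorithm.
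5. In the larger model, name the slowest, least directed state focused search, the middle one broad search, and the fastest, straightest one transit.
6. Examine BIC, the fitted distributions and the mapped tracks. Look for heavily overlapping step distributions under two states, and for transit narrowing to fast, directed swimming under three.
7. Tabulate search share by seal and month under each model, map the relabelled intervals, and repeat the paired test. Give this step the most care.

A better BIC doesn't establish that the middle state is a separate behaviour, and both search states should be written up as putative foraging.

When the seasonal conclusion is the same either way, report the two-state result. When it differs and the relabelled track is slow and winding, report three states with the two kinds of search kept apart. When it differs but that track looks unlike search or can't be examined, publish both seasonal budgets.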